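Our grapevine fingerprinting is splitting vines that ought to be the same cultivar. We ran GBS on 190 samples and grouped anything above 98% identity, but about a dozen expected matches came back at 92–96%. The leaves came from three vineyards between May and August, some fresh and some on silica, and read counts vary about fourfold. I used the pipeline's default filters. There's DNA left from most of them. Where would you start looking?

Start with read depth. Grapevine is highly heterozygous, and default filters often accept calls from so few reads that heterozygotes get scored as homozygotes. Plot each expected pair's identity against the lower of its two read counts, then recalculate using only sites with at least 10–15 reads and genotype quality of 30 in both. Make sure missing calls aren't counted as differences. If the pairs rise to about 99%, you have your answer.

For any that don't, suspect DNA quality next. Older or slowly dried leaves can give DNA that digests poorly, so see whether failures cluster by date, storage or plate. Clean up that DNA before remaking libraries, or re-extract from young shoot tips. A sample with excess heterozygosity and lopsided allele ratios is probably contaminated and needs a fresh extraction.

Opposite homozygotes at many well-covered sites point to a different vine, perhaps a mislabelled relative, although a parent and its offspring will show almost none. Clonal variation within a cultivar is far too small to explain a 4–8% difference.

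When you rerun, include eight to ten duplicates spanning your tissue types, and set the cutoff from their agreement, since 98% may be too strict. Draw some from the failing pairs, in case background error differs by cultivar. If a vine matches its own duplicate no better than its expected partner, that score is no reason to split them. Settle any stubborn pairs with the nine standard grapevine SSRs, checked against the VIVC database.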